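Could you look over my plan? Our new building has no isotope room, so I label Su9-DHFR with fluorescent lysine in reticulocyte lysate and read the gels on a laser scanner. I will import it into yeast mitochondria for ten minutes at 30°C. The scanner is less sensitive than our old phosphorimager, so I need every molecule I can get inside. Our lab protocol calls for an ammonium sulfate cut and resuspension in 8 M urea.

Leave out the ammonium sulfate and urea, and pipette the translation straight onto the mitochondria. Su9 is a strong presequence, and this treatment can cost it more import than unfolding DHFR gains. It probably removes helpful lysate factors, although that mechanism is less certain for Su9 than for Oxa1. Changing the detector does not change this.

Give 50 µg of mitochondria ten minutes at 30°C in import buffer with 2 mM each of ATP and NADH. Add undiluted lysate last and mix immediately. Begin at 1% by volume, then increase lysate and mitochondria until the signal plateaus. Stop with a tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4, and digest with proteinase K (100 µg/ml, 30 minutes on ice).

The evidence covers only a few fusions, and your dye could affect folding, so split one translation and try it both ways. Include controls without membrane potential, because folded DHFR can resist digestion. Keep whichever preparation gives the brighter potential-dependent mature band from the same starting volume.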